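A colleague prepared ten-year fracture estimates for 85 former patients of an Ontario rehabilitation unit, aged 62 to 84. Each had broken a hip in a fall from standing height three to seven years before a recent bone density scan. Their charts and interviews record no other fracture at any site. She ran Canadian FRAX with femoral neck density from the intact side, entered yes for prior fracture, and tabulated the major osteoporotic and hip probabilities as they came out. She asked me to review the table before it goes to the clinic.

A hasty review would inflate these estimates, on the reasoning that something as serious as a broken hip must deserve more than a simple yes. That would push some patients over a threshold without justification.

Canadian FRAX with bone density does fall short after certain fractures more than two years old, because its prior fracture input ignores site and number. After two or more fractures, the major osteoporotic probability needs multiplying by 1.3 and the hip probability by 1.7. After a single clinical vertebral fracture, only the major osteoporotic probability takes the 1.3.

Here, however, each patient has had one hip fracture and nothing else. That history needs no correction, possibly because age and low bone density already account for the risk in those who survive it. My colleague's approach is right, and the review is the ordinary one:

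1. Confirm that each fracture was clinically diagnosed, followed low trauma, and preceded the scan by more than two years. Her records show all three. Repeat visits for the same break count as one fracture.
2. Confirm that the Canadian model was selected, and check age, sex, height, weight and the other clinical inputs against the charts.
3. Check that femoral neck density was entered correctly and that prior fracture is yes throughout.
4. Report both probabilities exactly as calculated.
5. Compare them with the usual thresholds of 20% for major osteoporotic fracture and 3% for hip fracture.

A patient whose outputs are 18% and 2.6% therefore stays at 18% and 2.6%. The hip fracture should still be listed beside those figures, since clinicians weigh that history in its own right when deciding on treatment.

Once the data entry has been checked, the table can go to the clinic as she prepared it.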